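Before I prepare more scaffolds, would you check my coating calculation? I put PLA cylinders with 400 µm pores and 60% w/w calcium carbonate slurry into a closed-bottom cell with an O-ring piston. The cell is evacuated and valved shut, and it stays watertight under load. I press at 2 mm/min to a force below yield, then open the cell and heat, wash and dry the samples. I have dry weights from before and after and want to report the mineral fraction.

A hasty review would reject these weights because of the slow stroke and send you off to repeat the batch needlessly. Low speed is a concern when concentrated slurry is pressed in a mould that drains. There, water probably escapes before the pores fill, leaving a mixture too stiff to flow, and about 100–200 mm/min is the usual remedy. Your cell stays watertight, so the slurry keeps its water throughout the stroke. That reason for hurrying does not apply, and you can continue at 2 mm/min.

Go ahead with the ordinary calculation. Confirm that each washed sample has dried to constant mass, subtract its starting mass, and divide the difference by its final mass. Multiply by 100 to give the mineral percentage, then report the mean and standard deviation across independently prepared cylinders. Weighing cannot show where the mineral sits, so section one cylinder and examine its centre and edge by electron microscopy. Describe the sealed cell, speed and force in your methods, and use the same settings for the next batch.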